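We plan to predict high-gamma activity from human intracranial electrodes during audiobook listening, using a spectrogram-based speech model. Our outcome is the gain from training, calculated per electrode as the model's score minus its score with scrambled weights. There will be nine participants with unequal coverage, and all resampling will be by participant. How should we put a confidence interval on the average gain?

Correlated electrodes would be most readers' objection, but resampling whole participants takes care of that.

An interval, though, can't reveal an error shared by every observation. If all your differences use one comparator that has been weakened too much, they shift together, and their agreement looks like strong evidence.

The scrambled model is that comparator. In predicting monkey auditory spiking, scrambling can cost a network stimulus information that it had before training, probably through saturation. That may or may not carry over to your model and recordings, but if it does, you'll get a convincing interval around an exaggerated gain.

Define the gain against default-initialized networks before you bootstrap. Use several seeds and the same spectrogram pipeline, and import no learned weights or normalization statistics. Fit high gamma directly from that spectrogram with the same lags, and verify that the early untrained layers come close. Comparing fresh with scrambled scores will tell you whether scrambling carries a penalty here. Then average trained minus fresh within each participant, and bootstrap those nine values.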